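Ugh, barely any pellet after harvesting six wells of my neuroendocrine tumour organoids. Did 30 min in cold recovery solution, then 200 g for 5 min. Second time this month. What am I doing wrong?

Most likely they're trapped in undissolved matrix and leaving with the supernatant. A hazy layer above the pellet is the giveaway.

Next time, break up the domes in at least ten volumes of recovery solution and rock on ice for 45 to 60 minutes. Top up with cold medium and spin at 300 to 400 g for five minutes at 4°C. If gel persists, repeat the cold wash or try dispase. Rinse tips and tubes with 1% BSA first, since organoids also stick to plastic.

Keep the supernatant and check it and the wells under the microscope. If you see organoids, collect and respin them. If both are empty and the domes were sparse, a tiny pellet may be all there was, as these tumours grow slowly. In that case, replate into fewer domes.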